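In calcium imaging of cortical slow waves in anesthetized mice, coarser spatial sampling can reverse which condition has the higher local wave speed. An identical grid and pipeline therefore do not guarantee a ranking that holds at other spacings. Coarsening can also yield fewer, more planar waves, so high planarity on a coarse grid is no reassurance.

Changing resolution alone is enough: as spacing widens from 0.05 to 0.55 mm, speeds under isoflurane can rise above those under ketamine/xylazine. Why they rise is unsettled. Coarse sampling may average differently oriented arrival-time gradients, which cancel and inflate speed. Alternatively, timing noise between close pixels may make finely sampled waves look too slow. Do not assume that the finest estimate is the truest.

One workable imaging pipeline detrends the signals, filters at 0.1–5 Hz, z-scores, and clusters upward Hilbert-phase crossings of −π/2 into waves. From arrival times T, local speed is v = 1/√((∂T/∂x)² + (∂T/∂y)²), which blows up for nearly simultaneous arrivals. Planarity is the alignment of optical-flow vectors.

Downsample fine recordings stepwise to the coarsest spacing being compared, for example from 0.05 to 0.55 mm (factors 1–11). Rerun detection with clustering parameters scaled to match. Plot speed, planarity, wave count and interwave interval against spacing for each condition, and compare techniques at matched spacing. This exposes scale dependence and can make imaging and surface electrodes agree on speed ranking. It loses waves and local detail, and leaves true speed unknown and dose or strain confounds intact. Also repeat detection using local minima, since detector choice can shift speeds unequally across conditions.

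If the gap between conditions changes with spacing, run simulated plane waves of known speed through your pipeline, using your frame rate and each condition's noise. If they reproduce the drift, suspect timing noise and first try a spacing that recovers the known speed. Otherwise, real fine structure is more likely.

The reversal rests on limited data from Thy1-GCaMP6f mice imaged at 25 Hz, and faster acquisition or another speed estimator might change it. In general, though, no grid resolves structure finer than its spacing, and local gradients depend on the distance they span. For similar work, downsample existing data by default, since that costs only reanalysis. Stability under coarsening leaves finer structure untested, so collect finer recordings if a central conclusion depends on local propagation speed.

An ordinary same-grid comparison is sound when fine recordings show smooth, near-planar fronts with uniform speed and well-resolved delays in every condition. It also suffices for delays of clearly identified waves between fixed distant sites, or when apparent speed merely marks state on one array. Otherwise, report a stable ranking for the spacings tested, and a changing one as scale-dependent.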